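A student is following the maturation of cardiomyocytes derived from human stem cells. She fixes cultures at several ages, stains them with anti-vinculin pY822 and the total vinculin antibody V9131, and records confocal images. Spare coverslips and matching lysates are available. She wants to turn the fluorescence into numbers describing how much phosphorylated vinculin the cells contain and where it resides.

Begin with what produces a pixel's brightness. Let P be the amount of vinculin phosphorylated at Y822 and U the remainder. With specific staining and background subtracted, the phospho-channel is G = aP and the total channel is T = b(U + fP). Here a and b are detection factors, and f describes how well the total antibody recognizes the modified pool.

If f is one, G/T is proportional to the fraction phosphorylated. If f approaches zero, T reports only U. A spot rich in P can then be bright in G and dark in T, so a mask drawn from T erases it, and G/T compares different pools.

Fixed developing mouse heart behaves like the second case: V9131 and V4505 miss its predominantly cytoplasmic pY822 puncta. That evidence is qualitative, and altered conformation is only a proposed cause. For these human cultures, f is unknown, so the procedure must work whatever its value.

1. Include early and late cultures. Mouse heart signal is low by two weeks after birth, but the timing in culture must be established.

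2. Define cardiomyocytes by alpha-actinin and junctions by N-cadherin, making the regions independent of f.

3. Image complete cells in single, highly magnified confocal planes. Display individual channels, their merge, and insets running from cytoplasm to border.

4. Test whether G really reports P by making P zero. Cells carrying only Y822F vinculin are best, while phosphatase treatment and a second phospho-antibody offer weaker evidence. Validated puncta lacking T suggest that f is small.

5. With thresholds set from negative controls, average G over whole cardiomyocytes for relative abundance. For localization, compute L = mean junctional G / mean cytoplasmic G. The factor a cancels and f never enters. An L above one means junctional enrichment.

6. Blot the denatured lysates, where native folding no longer matters, and check that the phospho-to-total band ratio follows the imaging trend.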